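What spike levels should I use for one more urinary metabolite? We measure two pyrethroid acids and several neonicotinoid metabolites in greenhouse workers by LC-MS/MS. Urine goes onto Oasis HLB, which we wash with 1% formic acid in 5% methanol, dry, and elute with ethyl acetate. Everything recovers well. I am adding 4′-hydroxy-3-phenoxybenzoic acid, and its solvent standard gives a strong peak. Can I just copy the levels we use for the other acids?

Best answer: Plan on only about a tenth of it coming through until you have measured it. With that wash and eluent, HLB can lose this phenolic acid almost completely while related acids recover well. Bond Elut Plexa can recover it fully, but may lose most of a polar neutral such as 5-hydroxy-imidacloprid. The evidence is thin, so test your whole panel on both.

For each sorbent, use pooled urine to prepare blanks, three aliquots spiked before extraction and three spiked afterwards. Percent recovery is 100 × pre-extraction spike area / post-extraction spike area. Use a labeled analog if the pool already contains the analyte.

If recovery is low, analyze the load effluent, the wash and a second elution with methanol. Analyte in the first two means poor retention, and analyte in the last means incomplete elution. Change the sorbent or test another eluent, since bigger spikes do nothing for your workers' samples.

Then set levels using recovery multiplied by the matrix factor (post-extraction spike area / solvent standard area), because concentrated urine can suppress most of that strong peak.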